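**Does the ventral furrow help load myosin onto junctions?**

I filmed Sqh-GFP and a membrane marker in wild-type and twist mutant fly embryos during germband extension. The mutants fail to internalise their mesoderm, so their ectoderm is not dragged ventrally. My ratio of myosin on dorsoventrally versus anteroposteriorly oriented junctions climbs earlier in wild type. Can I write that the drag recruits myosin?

**Best answer**

Not yet. Dragging can swing already bright junctions towards the dorsoventral axis, raising your ratio without adding myosin.

Fit each cell's junction intensities to I(θ) = m + a·cos2θ + b·sin2θ, measuring θ from the anteroposterior axis. Calculate A = √(a² + b²) **before averaging cells**, then compare A and dA/dt with embryos as replicates. Compare misalignment, |½·atan2(−b, −a)|, separately. If only misalignment differs, your result points to rotation.

Labs disagree about how much pulling contributes, so check both readouts in your own movies.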